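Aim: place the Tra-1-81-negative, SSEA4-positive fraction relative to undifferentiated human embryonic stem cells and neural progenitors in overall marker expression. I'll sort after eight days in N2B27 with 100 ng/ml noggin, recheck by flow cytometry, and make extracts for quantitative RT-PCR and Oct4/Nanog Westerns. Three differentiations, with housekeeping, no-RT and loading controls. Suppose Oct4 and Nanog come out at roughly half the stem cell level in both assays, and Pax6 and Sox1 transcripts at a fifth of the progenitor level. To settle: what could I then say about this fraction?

Let's start with what an extract hides. Roughly half stem cells, a fifth neural progenitors and the rest something else would give us these same averages. But we have sorted against Tra-1-81, which removes undifferentiated cells, and for SSEA4, which depletes established progenitors. A few percent of stray stem cells cannot supply half the Oct4, and contamination near 50% would be obvious on reanalysis.

Could handling disguise stem cells as negatives? Dissociation enzymes can trim surface proteins, but Tra-1-81 staining ordinarily survives routine harvesting, and a short, cold sort is unlikely to halve both transcripts and proteins. The sorting antibodies also travel into our lysate, where an anti-mouse secondary could detect IgG heavy chain near 50 kDa, close to Oct4. That would not explain the matching reductions in Nanog and both transcripts, so it is unlikely to drive the result.

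We could therefore say that this fraction is intermediate in overall marker expression, retaining substantial Oct4 and Nanog while showing modest neural transcription. That fits an early stage of neural differentiation and meets our aim. Whether individual cells coexpress both sets of markers, or are committed, would be a separate question.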